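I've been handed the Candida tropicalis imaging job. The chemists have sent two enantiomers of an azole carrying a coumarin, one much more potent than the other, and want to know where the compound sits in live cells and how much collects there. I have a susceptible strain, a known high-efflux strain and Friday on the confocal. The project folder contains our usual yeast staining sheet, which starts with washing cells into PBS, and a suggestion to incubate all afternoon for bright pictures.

These pictures will record whatever probe enters, escapes the pumps and survives washing, so the state of the cells matters. Rhodamine 6G loads well during starvation, but a coumarin azole can leave C. albicans blank in PBS even with glucose. It labels susceptible cells in rich medium, probably because they are growing and making ergosterol. Being lipophilic doesn't guarantee a signal, so I can't rely on our sheet.

That explanation is unproven, and I have a different species. I'll first try both strains in plain PBS, PBS with 2% glucose, and YPAD, looking for the condition that lights up only the susceptible one.

Assuming YPAD wins, I'll dilute overnight cultures 1:50, give them two hours shaking at 30 °C, and pipette probe directly into the broth. My starting point is 1 µM for two hours, adjusted to the least that stains clearly. Going to 10 µM risks saturation. The cells will meet PBS only for the last washes and the slide.

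The afternoon incubation worries me too. This stain is a drug, and given time it can drive up its own uptake, most likely by injuring membranes. I could end up mapping damaged cells. I'll sample both enantiomers every half hour and compare strains before the potent one pulls away. Any localization pictures after two hours should use the weaker one.

On Friday I'll look at the susceptible strain first. An endoplasmic reticulum pattern would be reassuring, though this species may differ. If it is dark, I can't interpret darkness elsewhere, or even conclude that nothing entered.

For numbers, I'll take each image's mean cell intensity, subtract its mean background, and average over separate experiments, staying within C. tropicalis. Finally, I'll verify pumping by adding glucose to starved, rhodamine-loaded cells, and measure MICs, since brightness can't stand in for susceptibility.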